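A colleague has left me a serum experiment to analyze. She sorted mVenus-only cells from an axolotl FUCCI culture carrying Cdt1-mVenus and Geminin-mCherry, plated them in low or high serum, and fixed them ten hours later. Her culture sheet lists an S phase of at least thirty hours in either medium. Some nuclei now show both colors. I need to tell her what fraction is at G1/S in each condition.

Ten hours from a G0/G1 sort is far too little time to finish a thirty-hour S phase. Even a cell that began replicating immediately after plating could not have reached G2.

That removes the concern I would have with an unsorted culture or a tissue section. There, the axolotl reporter shows both colors at G1/S and once more from G2/M through mitosis. I would need EdU present for long enough to cover G2 before fixation, and would read negative double positives as G1/S and positive ones as G2/M. On these plates, the later group has had no time to form, so I have no reason to request a repeat.

I will apply identical thresholds across wells, call the double-positive nuclei G1/S, and divide by all nuclei counted. I will present this as the fraction at G1/S at ten hours, without calling it a proliferation rate.

Labs disagree about that second window, so it may not be universal. Before we try longer incubations, I should check our line with a full-cycle movie.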